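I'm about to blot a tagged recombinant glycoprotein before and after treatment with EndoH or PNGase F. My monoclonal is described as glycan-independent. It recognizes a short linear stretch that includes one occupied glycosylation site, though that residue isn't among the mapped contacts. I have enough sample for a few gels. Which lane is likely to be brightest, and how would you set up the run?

Expect signal from the untreated and probably the EndoH sample, but prepare for an empty PNGase F lane. That enzyme replaces the glycosylated asparagine with aspartate, and a new charge beside the contacts may defeat even a glycan-independent antibody. EndoH keeps the asparagine. Support for this warning is limited, so test your own reagent by dividing each digest among your planned blot, a tag blot and a stained gel with an enzyme-only lane. If the tag and stain reveal protein that your monoclonal misses, use the tag for quantification.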